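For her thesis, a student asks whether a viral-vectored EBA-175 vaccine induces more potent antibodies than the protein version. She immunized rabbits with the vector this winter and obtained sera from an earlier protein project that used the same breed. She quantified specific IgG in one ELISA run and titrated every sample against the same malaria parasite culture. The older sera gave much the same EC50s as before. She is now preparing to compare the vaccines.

The two vaccines went into rabbits at different times, so vaccine and cohort cannot be separated.

**1. Doesn't the successful repeat of the older sera settle the matter?**

No. It argues against assay drift and storage damage only. Another cohort receiving that very protein vaccine might need two or three times as much specific IgG, or correspondingly less, to halve growth. Using the same breed is not known to prevent this.

**2. What would support a firm conclusion?**

She should randomly divide one batch of rabbits among vector, protein on its original regimen, and negative controls. They should share a facility, an immunization period and a final-dose-to-bleed interval. After assaying them together, she should estimate each animal's EC50 and report the ratio of geometric means with a confidence interval. Until then, her comparison is exploratory.

**3. What use are the older sera then?**

Cohort shifts have been little studied, and these sera let her look for one. If they again repeat their values but differ from the new protein group, cohort or lot is implicated. She must never merge those groups.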